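A test that needs two things to be true will miss cases in which only the interesting one is.

Yeast geneticists, for example, detect repair of a broken nutritional gene by growth on plates lacking the nutrient. Some correctly repaired mutants nevertheless fail to grow on those plates. The reason is unknown, and the dependable answer comes from sequencing the repair site.

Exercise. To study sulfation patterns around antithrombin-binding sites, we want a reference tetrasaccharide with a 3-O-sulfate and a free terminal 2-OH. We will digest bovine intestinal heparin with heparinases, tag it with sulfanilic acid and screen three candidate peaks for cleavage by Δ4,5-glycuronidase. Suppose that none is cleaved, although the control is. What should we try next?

Solution. Candidates must both have the desired structure and perform in an assay, so suitable ones can be rejected on performance alone. The free hydroxyl corresponds to the repaired gene, and digestion to growth, although no mechanism is shared. Moving on to other peaks could mean discarding the very compound we want.

Tetrasaccharides with a 3-O-sulfate commonly resist this enzyme even when their terminal 2-position is free. Its liking for neighbouring 6-O-sulfation is probably part of the reason. We should therefore examine the position itself in the same three candidates.

Dilute 100 µL of tagged digest fourfold in 5 mM sodium phosphate, pH 7.0, and leave it with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. A 2-O-sulfated control should lose 79.96 Da and change retention. Choose a candidate that stays unchanged and whose untagged form matches a known free 2-OH compound near 232 nm, without the roughly 2 nm downward shift caused by 2-O-sulfation.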